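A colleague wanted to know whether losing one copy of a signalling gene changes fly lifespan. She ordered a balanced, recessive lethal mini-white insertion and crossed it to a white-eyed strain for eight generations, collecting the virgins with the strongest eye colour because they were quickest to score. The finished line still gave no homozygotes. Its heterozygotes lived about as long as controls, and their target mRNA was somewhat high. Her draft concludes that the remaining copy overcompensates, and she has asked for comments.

The draft first needs evidence that these flies still carry the allele. A balancer can hold an unrecorded second insertion together with the intended one, and the two can recombine apart in females once it is removed. Mini-white pigment depends on insertion site and copy number, so the intended allele may be the paler one. Collecting strong colour could have discarded it.

Neither observation settles this. Both insertions can be homozygous lethal, and a line lacking the allele need not have wild-type expression. Raised mRNA after selection for dark eyes is a reason to suspect loss. I recommend these steps.

1. Run a junction PCR with one primer in the transposon and one in the flanking gene, alongside a transposon-internal reaction and a genomic control. Test the finished line, the original stock and the recipient strain.
2. If the finished line gives the internal product without the junction, its insertion lies elsewhere. Restart from the original stock.
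3. In each generation, compare eyes among flies of equal age and the same sex. As soon as shades differ, found a separate line from every shade, including the faintest. This step matters most.
4. Let the founders breed, genotype them, and choose by the junction product.
5. Positive flies may still carry both elements, so continue crossing until carriers give one pigmented shade, then genotype again.
6. Measure mRNA and lifespan in heterozygotes against wild-type siblings, keeping the other insertion line as an extra control.

Do not demand that the transcript halve. Since ΔΔCt = −log2(expression ratio), a fall of a quarter is only about 0.4 cycles, so plan on roughly six biological replicates.

The evidence for this problem is narrow, and it does not establish how often it occurs or that pale is usually right. Excluding tightly linked or similarly coloured insertions requires copy-number measurement or insertion mapping.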